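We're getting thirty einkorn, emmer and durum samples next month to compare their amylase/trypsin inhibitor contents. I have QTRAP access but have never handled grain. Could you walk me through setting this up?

I'd use scheduled MRM on tryptic digests, with two or three peptides each for 0.19/0.53 (mainly 0.53 in emmer and durum), 0.28, CM2, CM3, CM16 and the einkorn trypsin inhibitor. Start from Geisslitz and colleagues' published assays, check peptides against each species, and order heavy standards now.

- Mill wholegrain identically and measure moisture.
- Extract 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate for 30 minutes, in triplicate. Hot propanol/DTT with acetone precipitation can recover less of these salt-soluble proteins, especially 0.53. This varies between labs, so compare both in your pilot.
- Spike an aliquot with standards, denature, reduce and alkylate thoroughly, since these inhibitors resist proteolysis. Digest overnight with trypsin at 1:50.
- Desalt and run a 20 minute C18 gradient, monitoring three transitions per peptide.

Pilot one sample per species, then randomise the batch with calibrants and a pooled QC, reporting mg/g dry flour. Einkorn may contain almost none, so include bread wheat as a positive control.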